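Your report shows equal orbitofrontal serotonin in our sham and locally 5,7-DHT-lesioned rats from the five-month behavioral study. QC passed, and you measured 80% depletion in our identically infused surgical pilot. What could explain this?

The likeliest explanation is that the lesions worked and serotonin recovered, probably through axon regrowth. Local 5,7-DHT destroys terminals but largely spares the raphe cell bodies, and orbitofrontal serotonin can return to sham levels by about three months. Assuming your pilot rats were killed within a few weeks of surgery, both results are what I'd expect.

Less likely is a lesion failure in the main cohort, since 5,7-DHT oxidizes readily. Compare toxin lots, storage, ascorbate and salt correction with the pilot. Third, larger or displaced dissections could have diluted the lesion with intact cortex, although that usually leaves some deficit. Compare tissue weights and landmarks, and plot individual values, since two clusters unrelated to group would suggest a coding error.

If you have fixed tissue, serotonin transporter staining could reveal a remaining denervated patch, but normal staining won't distinguish regrowth from failure. If your conclusions depend on how long depletion lasted, infuse new rats from one batch and sample about four, plus shams, at two weeks, two months and five months.

Don't exclude rats for normal terminal serotonin. Report the pilot as validating the procedure, although it can't confirm each animal's lesion. Analyze behavior by time since surgery, as an early effect that fades would support recovery, and don't assume depletion during late sessions. Next time, train before lesioning, test early and collect a separate verification cohort during that stage, or use raphe lesions if durability matters more than regional selectivity.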